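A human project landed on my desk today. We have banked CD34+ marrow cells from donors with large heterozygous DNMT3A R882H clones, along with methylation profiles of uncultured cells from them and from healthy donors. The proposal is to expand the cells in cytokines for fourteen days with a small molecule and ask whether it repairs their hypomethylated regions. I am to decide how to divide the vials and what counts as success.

Comparing day fourteen with the uncultured profile could make an inert compound look useful. Mouse progenitors with the equivalent mutation, R878H, keep some DNMT3A activity and partly remethylate during expansion, probably because the enzyme stays highly expressed. These donors also have one normal allele. I can't assume that a thinly replicated mouse observation carries over, so I need to measure it here.

The first vials should therefore go to fourteen days of vehicle alone in our medium. Using regions chosen from the uncultured profiles, I'll calculate f = (C − M)/(W − M), where C is the vehicle mean, M the uncultured mutant mean and W the healthy mean. I'll also track the mutant allele fraction, since outgrowth of normal cells would raise methylation too.

Donor numbers must rest on the room left, W − C. If vehicle closes half the gap, I need roughly quadruple the donors, given the same variance and endpoint.

Every donor's cells will then be split between compound and vehicle. Success means exceeding the paired vehicle culture, expressed as (treated − C)/(W − C).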